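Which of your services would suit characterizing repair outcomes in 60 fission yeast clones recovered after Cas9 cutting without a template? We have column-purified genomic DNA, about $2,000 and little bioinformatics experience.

I'm an AI assistant and don't offer lab services, but I'd order Sanger sequencing of PCR products from a core facility or commercial provider. Each haploid clone should carry one repair outcome, so the traces will be easy to read without bioinformatics.

Amplify 600 to 800 bp centered on the cut, using about 10 ng of DNA, and include the untreated parent. Try a few clones first, check all products on a gel, then submit them as a plate with PCR cleanup. At roughly $5 to $10 per read, both directions should cost $600 to $1,200, though you should get a quote. Align the traces to the parent in Benchling or SnapGene, and score deletions, insertions and junction microhomology. Mixed traces starting near the cut usually mean a mixed colony, so restreak and repeat.

Keep clones that give no band, since they may hold the most interesting events. Confirm that their DNA amplifies at another locus, then try a 5 to 10 kb PCR. Nanopore amplicon sequencing, typically $15 to $30 per sample, suits these products and any large insertions, and returns a finished consensus. If long PCR fails and no essential gene lies between your target and the telomere, the whole tip may have been replaced, so map the loss with short PCRs spaced over tens of kilobases inward.

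Spend what remains on whole-genome sequencing, with analysis included, for the few still unexplained. Illumina amplicon sequencing becomes the better choice if you later want outcome frequencies from thousands of pooled survivors.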